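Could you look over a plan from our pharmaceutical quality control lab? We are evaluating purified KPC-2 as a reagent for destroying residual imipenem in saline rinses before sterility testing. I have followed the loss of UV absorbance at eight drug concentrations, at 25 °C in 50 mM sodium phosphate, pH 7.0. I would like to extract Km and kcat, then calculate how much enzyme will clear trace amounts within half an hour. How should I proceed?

Each rate you recorded comes from imipenem competing with buffer for the active site. Phosphate inhibits KPC-2 with a Ki of roughly 7 mM, multiplying Km by 1 + [phosphate]/Ki while leaving the curve hyperbolic. Trace clearance depends on kcat/Km, so a direct fit could overstate your enzyme requirement severalfold. The evidence is firmer for cephalothin than for imipenem, so measure the shift yourself.

First, collect new curves in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. Exchange the enzyme into this buffer if its stock would contribute over 0.5 mM phosphate.

Next, run replicate curves across 10 to 100 mM phosphate, and separately HEPES, balancing ionic strength with NaCl because salt affects activity too. Fit each series to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration. A climbing Km with unchanged kcat signals competition.

Finally, use the dilute HEPES constants to estimate the half-life well below Km as 0.693 × Km/(kcat[E]), and verify your chosen enzyme concentration [E] in a real rinse.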